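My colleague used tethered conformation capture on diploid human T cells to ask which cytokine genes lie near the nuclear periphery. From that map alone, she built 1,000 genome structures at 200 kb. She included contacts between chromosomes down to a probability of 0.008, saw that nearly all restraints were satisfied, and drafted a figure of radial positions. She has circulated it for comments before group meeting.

The figure should wait for a rebuild. With tethered ligation, as with ordinary Hi-C, the many contacts below 0.008 collectively position chromosomes, and satisfied restraints reveal nothing about their absence. She should lower the interchromosomal cutoff separately, in stages, to about 0.002, reassigning contacts and optimizing to convergence each time. Contacts found in only two structures per thousand still belong in the model. Because that target comes from idealized simulations, she should check the new positions against independent imaging before calling any gene peripheral.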